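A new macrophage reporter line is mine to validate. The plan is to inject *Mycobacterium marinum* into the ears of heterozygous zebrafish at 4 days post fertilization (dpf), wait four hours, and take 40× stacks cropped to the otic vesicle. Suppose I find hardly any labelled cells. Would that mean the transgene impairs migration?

Cropping to the destination leaves me blind to the approach. With any view like that, cells that never set off are indistinguishable from cells that came nearly all the way.

Coming nearly all the way is ordinary behaviour at this age. Macrophages can be counted inside the vesicle at 3 dpf, but at 4 dpf they enter less readily and congregate around it. A sparse interior wouldn't establish impairment, and I might abandon a perfectly good line.

Nothing about this validation requires older fish, so I'll inject at 3 dpf, with mock injections and an established reporter alongside. If I have to use 4 dpf larvae, I'll widen the field and add the surrounding cells to the interior count, out to a fixed distance where infected and mock densities meet in a pilot. I'll inspect that tissue before scoring any empty ear as a failure.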